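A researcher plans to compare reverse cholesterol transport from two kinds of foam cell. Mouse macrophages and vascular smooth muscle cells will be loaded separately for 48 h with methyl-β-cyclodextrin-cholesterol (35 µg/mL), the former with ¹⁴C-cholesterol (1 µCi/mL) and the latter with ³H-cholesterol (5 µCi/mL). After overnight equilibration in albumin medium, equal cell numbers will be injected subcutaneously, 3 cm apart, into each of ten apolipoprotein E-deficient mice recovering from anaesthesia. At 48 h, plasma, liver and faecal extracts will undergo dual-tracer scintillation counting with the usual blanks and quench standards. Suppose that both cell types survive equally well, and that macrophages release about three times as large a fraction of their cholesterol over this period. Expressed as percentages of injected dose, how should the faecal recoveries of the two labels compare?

Each label traces cholesterol from one cell type. After overnight equilibration, the fraction of label released should approximate the fraction of cellular cholesterol released.

The fivefold difference in radioactivity during loading might seem to favour tritium, but each recovery is divided by the injected dose of its own isotope. This cancels differences in both label supplied and label taken up. Tritium is more easily quenched by coloured faecal extracts, and some ¹⁴C counts spill into its window, but dual-tracer counting with quench standards corrects for both.

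Once released, the two tracers behave as the same molecule in the same mouse. They share lipoprotein carriers, hepatic uptake, conversion to bile acids and excretion, so apolipoprotein E deficiency affects their onward transport alike. With equal cell survival, the only substantial difference is the initial release.

Faecal recovery of macrophage-derived ¹⁴C should therefore be about three times that of smooth-muscle-derived ³H, each expressed as a percentage of its injected dose.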